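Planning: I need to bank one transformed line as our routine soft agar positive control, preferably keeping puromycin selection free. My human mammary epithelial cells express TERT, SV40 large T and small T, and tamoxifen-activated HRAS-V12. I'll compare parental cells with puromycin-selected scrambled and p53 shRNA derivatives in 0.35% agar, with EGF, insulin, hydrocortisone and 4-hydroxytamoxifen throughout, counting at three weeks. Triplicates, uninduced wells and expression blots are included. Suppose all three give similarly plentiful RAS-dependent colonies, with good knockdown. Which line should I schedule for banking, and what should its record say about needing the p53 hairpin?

If the hairpin adds nothing, I want to understand why before I leave it out. Failed knockdown would be the dull explanation, but the blots rule that out, and the scrambled line shows that transduction and puromycin selection haven't noticeably changed colony formation. The natural explanation is already in my cells: large T binds and disables p53. Depleting a protein that is largely out of action should make little difference, so equal colony numbers are what I would expect.

Could my medium be producing colonies regardless of genotype? EGF, insulin and hydrocortisone give mammary cells plenty of encouragement, and clumps at plating can pass for growth. Either would also show up in the uninduced wells, though, and my colonies depend on RAS induction. That is the behaviour I want from a positive control.

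I also wonder whether plentiful colonies at three weeks could conceal a modest advantage from removing residual p53 activity, such as earlier outgrowth. They could, but I am choosing a line to give a dependable positive at this endpoint in this medium, and the parental cells already do. A small head start wouldn't be worth giving up puromycin selection, which both derivatives have used, so I see no reason for a time course.

What does affect my decision is how far the wording can go. All three lines contain large T, so I have never compared cells with working p53 against cells without it. Writing that p53 inactivation is unnecessary for transformation could mislead someone building a line without large T. My result supports only the narrower statement about the hairpin, and I feel quite sure of that one.

I'll schedule the parental line for banking. Its record will read: "p53 shRNA is not required for RAS-dependent colony formation at three weeks in 0.35% agar with EGF, insulin, hydrocortisone and 4-hydroxytamoxifen. This line expresses SV40 large T, which is expected to inactivate p53 already."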